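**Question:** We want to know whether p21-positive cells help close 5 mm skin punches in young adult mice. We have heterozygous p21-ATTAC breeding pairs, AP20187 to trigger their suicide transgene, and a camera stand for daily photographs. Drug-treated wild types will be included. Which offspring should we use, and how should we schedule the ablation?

**Best answer:** Most people would ask whether the drug itself affects healing, but your treated wild types cover that.

The harder part is that you're judging a population by removing it. Any members left in place when the work is being done can do that work and hide their own importance. Something similar affects labelling after a mouse heart attack: a reporter for activated fibroblasts misses most of them early on, probably because it lags, so the "negative" fraction is full of active cells.

Your missed cells would be those that survive the drug or act before it arrives. Either could make useful cells appear dispensable.

Use homozygotes for both drug and vehicle. Expect a quarter of your pups to qualify, and identify them by genomic qPCR. A single 2 mg/kg dose can delay their healing while doing nothing detectable in heterozygotes, probably for lack of caspase.

Inject shortly before wounding, since stored mRNA yields p21 protein from about 90 minutes and day 3 can be too late. Compare wounds over days 1–3. Results vary between labs, so verify depletion with p21 staining at 24 hours, scoring the dermis separately.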